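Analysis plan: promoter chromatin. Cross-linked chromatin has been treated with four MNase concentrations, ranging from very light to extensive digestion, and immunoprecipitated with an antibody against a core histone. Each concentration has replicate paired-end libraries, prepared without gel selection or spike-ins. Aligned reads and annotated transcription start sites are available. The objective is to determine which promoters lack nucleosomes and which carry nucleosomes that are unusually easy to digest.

The natural first attempt is to find nucleosome-sized peaks that disappear as enzyme increases. However, even light digestion cuts fragile particles below that size, so their promoters appear depleted. Including all lengths fails too, because short fragments may be only a few percent of the library. We will therefore examine the lightest digest's short fragments separately.

1. Disable filters that discard short inserts. Divide each library into short (under 140 bp) and mononucleosomal (140–200 bp) fragments, checking that the boundary lies just below the mononucleosome peak.

2. Pool consistent replicates within concentrations. Convert each class in each digest to counts per million (CPM) of its own total. These relative scores need no spike-ins.

3. Calculate depth as fragment count × repeat length (about 170 bp) / mappable genome size. Aim above 240 overall and 1.3 for light-digest short fragments. Calls fall steeply near the latter value, so missing calls will not establish depletion.

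4. Call candidates from the lightest digest's short fragments, and ordinary nucleosomes from mononucleosomal fragments pooled across digests.

5. Require at least five fragments per candidate. To exclude breakdown products of accessible nucleosomes, also require either no overlap with an ordinary nucleosome or at least fourfold more short than mononucleosomal CPM in the lightest digest.

6. Regress each candidate's log2(short CPM + pseudocount) on log2(MNase concentration), with the median of sample medians as pseudocount. Remove the slopes' GC trend by LOESS (span 0.1). Strongly negative scores indicate instability.

7. Plot score against rank, scaling both axes from zero to one. Call the low tail fragile until the smoothed curve's slope first falls below one. Flag promoters with such a position within 200 bp upstream of the start site.

8. Verify that flagged promoters show a light-digest short-fragment peak inside the mononucleosomal trough, whereas heavy-digest short fragments follow the ordinary array.

We will not infer absolute occupancy or distinguish unwrapped nucleosomes from hexasomes or remodeling intermediates.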